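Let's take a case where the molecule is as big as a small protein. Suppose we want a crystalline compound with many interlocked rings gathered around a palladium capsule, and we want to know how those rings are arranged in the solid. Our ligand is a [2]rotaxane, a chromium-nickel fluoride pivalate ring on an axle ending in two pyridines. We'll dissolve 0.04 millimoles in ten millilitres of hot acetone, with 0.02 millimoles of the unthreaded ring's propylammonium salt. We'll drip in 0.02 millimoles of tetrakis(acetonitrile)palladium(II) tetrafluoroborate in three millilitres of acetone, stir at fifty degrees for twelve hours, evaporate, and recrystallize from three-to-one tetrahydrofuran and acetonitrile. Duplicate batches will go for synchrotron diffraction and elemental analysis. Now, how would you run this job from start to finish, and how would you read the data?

The obvious reading is that the crystal structure will show us how the rings are arranged. Square-planar palladium(II) binds four pyridines and each ligand offers two, so our one-to-two ratio suits a capsule with twice as many threaded rings as palladium atoms. The axle's geometry largely sets its size. The unthreaded ring has no pyridines, so if it appears, we expect it as a guest or a packing partner.

We run the assembly as planned, filter the recrystallization solution and grow crystals slowly. They will probably hold much solvent, so we keep them in mother liquor, mount them quickly in oil and cool them at once, limiting the X-ray dose during collection. We locate the metals first, then build axles and pivalates with restraints, masking solvent we cannot model. Resolution may be modest, and nickel will probably be disordered over the ring sites, but the metal positions should fix each ring's centre and tilt. We then count the rings, check which have an axle through them, and measure their separations. Matching unit cells tell us whether the batches agree, while elemental analysis, especially the chromium-to-palladium ratio, which is unaffected by solvent loss, tests whether the bulk has the crystal's composition.

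Could crystallization undo this reading? Palladium-pyridine bonds exchange, and we change solvents, so the crystal could select a minor cage or draw the equilibrium towards one that packs well. That would matter if we claimed that the same assembly dominates in acetone. But our goal is a crystalline compound and its arrangement in the solid, and a cage that forms during crystallization is just as much that compound.

So the obvious reading holds. With a sound refinement, agreeing batches and consistent analyses, we report the capsule's composition and ring arrangement as the solid-state structure of our product.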